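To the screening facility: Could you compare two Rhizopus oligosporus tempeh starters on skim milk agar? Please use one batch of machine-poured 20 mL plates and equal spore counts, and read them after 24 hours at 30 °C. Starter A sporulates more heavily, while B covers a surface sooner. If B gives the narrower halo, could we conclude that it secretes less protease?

Reply: Agar depth often confounds halo sizes, but your uniform pours remove that concern. The difficulty is that you are comparing zones around sources that expand at different rates. Each source masks part of its zone, and the quicker one masks more. B might therefore secrete as much as A and be rejected for having grown across its clearing. Reading sooner could leave too little digestion to see.

With Aspergillus oryzae, the answer is three days at 30 °C, then a week at 4 °C, where the colony stops but its protease continues clearing outward. We can't assume that this transfers to Rhizopus, which will probably need a shorter growth phase. We suggest marking pilot colonies while ample agar remains free, then refrigerating them, wrapped, for seven days. Provided that the edges hold still, a known producer clears beyond its mark and blanks stay cloudy, we would compare both starters on that schedule and confirm any difference in supernatants.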